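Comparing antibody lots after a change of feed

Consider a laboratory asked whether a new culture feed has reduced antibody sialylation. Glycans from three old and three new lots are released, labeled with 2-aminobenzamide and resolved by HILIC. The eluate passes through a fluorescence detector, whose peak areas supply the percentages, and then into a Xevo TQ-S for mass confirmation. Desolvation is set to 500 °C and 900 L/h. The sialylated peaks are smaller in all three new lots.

Source conditions can distort a glycan profile when abundances are calculated from ion signals. In glycopeptide MRM, for instance, heat and drying gas can remove sialic acid before the ions are counted, and those settings must then be optimized against a measure of the loss. Here the percentages come from fluorescence, which is recorded before the sample reaches the source. Nothing that happens in the spray can alter those areas, and ordinary area normalization is the right treatment.

1. Confirm system suitability. The blank should be free of interfering peaks, and a control antibody prepared alongside the lots should give its established profile and resolution.

2. Assign the peaks by retention against standards or a labeled dextran ladder, supported by their intact masses. Choose source heat and gas to suit the LC flow, and set the cone for clear molecular ions.

3. Integrate every fluorescence chromatogram with the same baseline rules, excluding free label and reagent peaks.

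4. Calculate each glycan's percentage as 100 × A/ΣA, where A is its fluorescence area and the sum covers all glycan peaks. Each glycan carries one label, so area fractions approximate molar fractions without individual response factors.

5. Add the percentages of the sialylated glycans to obtain one total for each preparation. Average any replicate preparations within a lot.

6. Compare the old and new feeds, treating the lot as the independent unit. Report the difference in means with a confidence interval, and judge it against assay precision and the product's historical range.

If the decrease exceeds ordinary variation and the control passes, report that the new lots are less sialylated. Three lots per feed give only a rough estimate of the size of the change, so continue to track later lots. Retuning the mass spectrometer would leave these percentages exactly as they are, and any follow-up belongs with the culture process.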